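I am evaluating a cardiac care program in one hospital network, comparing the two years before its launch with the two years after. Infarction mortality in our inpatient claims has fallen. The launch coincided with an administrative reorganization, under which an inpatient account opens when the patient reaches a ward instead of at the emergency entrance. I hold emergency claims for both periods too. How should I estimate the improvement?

Your new billing rule could lower mortality without saving anyone, because people who die before reaching a ward have stopped being inpatients. For each period, count unadmitted emergency deaths with infarction as the first diagnosis. Add that number to both inpatient deaths and inpatient cases, then divide. As a cross-check, return to the inpatient claims and drop every same-day stay, fatal or not, from both periods. Show these results beside the originals, standardized by age and sex. These corrections have little evidence behind them in before-and-after designs, so see whether they agree.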